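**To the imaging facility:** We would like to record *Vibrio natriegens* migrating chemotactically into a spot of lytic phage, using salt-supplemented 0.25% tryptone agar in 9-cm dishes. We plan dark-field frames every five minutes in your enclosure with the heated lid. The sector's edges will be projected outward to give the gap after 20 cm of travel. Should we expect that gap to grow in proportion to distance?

**Reply:** Condensation is what usually troubles these recordings, but the heated lid should prevent it.

The projection is less secure, since it reaches far beyond the field of view, and the edges are made by cells that continually alter their own guidance signal. Such cells head from depleted ground toward undepleted ground. A patch emptied of consumers keeps its signal, adding a sideways pull whose effect may be invisible over a few centimetres.

Your phage would create that patch. You may well record proportional widening all the way to the rim, yet calculate a broad gap at a distance where hardly any remains.

In *E. coli* moving about 5 mm/hour, the straight-sided sector can be temporary. Unused attractant turns the flanks inward until they join, roughly 15 cm out, and a narrow infection continues with the front. We would suspect similar behaviour in your organism, but can't borrow that distance or assume that the phage will keep up.

We suggest measuring at 20 cm directly. Bring 24-cm plates overlaid with mineral oil, inoculated near a corner with phage 2 cm along the diagonal. We'll reserve 48 hours and subtract consecutive frames to distinguish the advancing edge from lysis behind it. You will receive gap width against distance, marked as steady only if it flattens and the infection matches the front's speed.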